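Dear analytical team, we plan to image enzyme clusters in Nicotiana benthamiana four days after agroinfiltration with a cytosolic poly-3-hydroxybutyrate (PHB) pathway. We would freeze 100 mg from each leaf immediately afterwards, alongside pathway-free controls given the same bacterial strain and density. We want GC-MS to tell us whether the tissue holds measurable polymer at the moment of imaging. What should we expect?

People usually ask about background from the bacteria, but your matched controls account for that.

Early sampling can make a slow system seem inactive, much as a first-hour reading misses a Bacillus stress response that takes hours to rise. It misleads when the result is used to judge eventual capacity. Cytosolic PHB can be undetectable on days 3–5, probably through slow accumulation, so testing whether a construct works calls for re-infiltration on day 5 and harvest on day 13.

You are asking what is present during imaging, however, and polymer made later cannot change that. Expect little or none above the controls. Infiltrate once, freeze on day 4 as planned, and send us the samples. We will report the amount present on that day, or that it falls below our detection limit.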